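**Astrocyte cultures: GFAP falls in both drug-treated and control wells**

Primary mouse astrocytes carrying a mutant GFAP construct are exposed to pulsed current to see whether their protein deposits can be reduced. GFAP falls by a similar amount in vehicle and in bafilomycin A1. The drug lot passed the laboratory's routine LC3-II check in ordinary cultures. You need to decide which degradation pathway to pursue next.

**Action:** Repeat the LC3-II check in wells that receive current, and collect them as soon as the current ends.

**Reason:** Stimulation can strip away most of the LC3-II accumulated under bafilomycin. A lot can therefore pass the routine check yet show almost no sign of a block in your experiment. GFAP loss counts against autophagy only if the block demonstrably holds.

**Procedure:**

1. Plate construct-bearing astrocytes for vehicle with sham (A), drug with sham (B), vehicle with current (C), and drug with current (D). Add an empty-vector set if you can, as overexpression may change how markers respond.
2. Do not remove the drug at any point. With a six-hour treatment, apply current from hour four to hour six.
3. Have lysis buffer ready and harvest all wells at hour six. A delay could allow markers to return and conceal the problem.
4. Quantify LC3-II relative to a loading control. Do not rely on p62 alone, because its smaller shift is easily overlooked.
5. Make sure that B exceeds A, then compare D with B and compute (D − C) / (B − A) across independent repeats.

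**If the ratio is close to one:** Read the inhibitor experiment in the standard way.

**If it is far below one, allowing for replicate spread:** Report the block as unverified and keep autophagy under consideration. Possible causes include cell damage, renewed degradation, decreased autophagosome formation, and inactivated drug. Run a viability assay and examine lysosomes with a pH-sensitive probe. To assess inactivation, pass current through drug-containing medium alone and transfer it to fresh astrocytes. Then revise the dose or switch to lysosomal protease inhibitors or ATG7 depletion. Any replacement needs its own validation under current.

**Limits:** The interference has a narrow evidence base, its mechanism is unknown, and these remedies are untested. Step 5 tells you whether it occurs in your astrocytes.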